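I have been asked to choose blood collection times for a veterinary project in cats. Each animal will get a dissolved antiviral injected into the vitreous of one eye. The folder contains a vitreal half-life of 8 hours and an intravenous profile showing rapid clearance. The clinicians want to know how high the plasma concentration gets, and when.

I can't equate leaving the vitreous with reaching blood. An intermediate stage could postpone the peak to 10–24 hours. I'll simulate both direct transfer and a transit compartment, dB/dt = k1·A − k2·B, where A is vitreal drug, k1 = ln(2)/8 per hour, and k2·B enters plasma. I'll try k2 at one-third, one and three times k1.

Findings vary between labs, and some drugs peak early, so I'll check by sampling densely from the first hour through 24 hours, continuing to 48. Then I'll fit k2, keeping vitreal and intravenous parameters fixed.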